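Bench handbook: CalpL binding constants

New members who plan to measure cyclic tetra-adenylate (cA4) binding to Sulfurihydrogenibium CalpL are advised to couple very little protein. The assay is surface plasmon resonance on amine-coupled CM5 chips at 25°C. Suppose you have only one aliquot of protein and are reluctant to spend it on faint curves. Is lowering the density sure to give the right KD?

Yes, it works in this system. Crowded CalpL assembles and cleaves cA4, inflating the KD roughly 50-fold.

1. Couple separate surfaces using twofold dilutions from 1000 to 31.25 nM, because dilution keeps neighbours apart.
2. Run cA4 and 2′F-cA4 on each. The analogue, confirmed as uncleavable by HPLC, provides a density-independent benchmark.
3. Plot the fitted KDs against immobilisation level, and dilute until the cA4 value levels off, since a falling value is still inflated.
4. Record that plateau alongside the analogue's KD, which it will match.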